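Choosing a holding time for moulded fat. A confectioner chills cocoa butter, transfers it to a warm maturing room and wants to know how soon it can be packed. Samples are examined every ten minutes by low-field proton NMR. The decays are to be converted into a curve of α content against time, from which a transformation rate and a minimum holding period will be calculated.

The rate depends on assigning α correctly. Fitting one function per phase can count β/β′ signal as α, creating a false plateau that suggests unfinished conversion. Instead, record FID and CPMG echoes together and fit range-restricted distributions by non-negative least squares. Confine α Gaussians, exp[−½(t/T)²], to 11–13 µs. Give β/β′ both damped sincs (0.145–0.190 rad/µs) and fast exponentials (17–45 µs), and add exponentials for semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s). Derive the rate from α's share of the total amplitude. These fractions remain semi-quantitative, so verify the endpoint by diffraction.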